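Plaque counting is meant to reveal how well a gene protects bacteria against phages. It can understate protection, probably because infections that release fewer progeny still clear a spot in the bacterial lawn. In general, an outcome that is easily achieved says little about the strength of the process behind it.

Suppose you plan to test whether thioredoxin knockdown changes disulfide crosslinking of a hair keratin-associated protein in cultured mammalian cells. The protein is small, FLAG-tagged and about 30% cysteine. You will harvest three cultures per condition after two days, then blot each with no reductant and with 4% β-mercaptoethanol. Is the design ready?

Staying in an oligomer is probably another easily achieved outcome, requiring just one of many possible bonds, so it could mask large differences.

| Phage assay | Blot |
|---|---|
| Progeny per infection | Disulfides per subunit |
| A plaque forms | A subunit stays attached |
| Protection is underestimated | The knockdown's effect is underestimated |

A similarly cysteine-rich plant protein can run wholly as oligomers, with differences emerging only under partial reduction. For your protein this is a suspicion, so check whether the non-reduced lanes contain measurable monomer. If they don't, split N-ethylmaleimide-blocked lysates across a trial series of 0, 1, 4, 10 and 30% β-mercaptoethanol, heated identically. Your supposedly complete 4% may prove partial. Compare oligomer fractions at a dose where the control shows both forms.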